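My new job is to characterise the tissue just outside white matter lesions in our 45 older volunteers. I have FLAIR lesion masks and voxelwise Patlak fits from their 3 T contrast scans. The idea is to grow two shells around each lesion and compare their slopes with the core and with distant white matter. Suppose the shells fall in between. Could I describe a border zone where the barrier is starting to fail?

I should start with what the slope contains. At these slow leakage rates, PS is approximately permeability times vessel surface per unit of tissue. An intermediate shell might simply have an intermediate amount of vessel wall.

So I need the intercept maps as well, which give plasma volume, vp. Among the general elderly at 3 T, both quantities increase from normal-appearing white matter through rims into lesions. But labs don't all get the same result, and both can dip in the rims of patients with small vessel disease. I'll plot each profile before assuming any order, and keep the zones as categories so that a dip can show.

Next comes the reference. Moving away from a periventricular lesion usually means moving away from the ventricles, and PS and vp can change with that alone. I'll calculate each voxel's relative depth between ventricle and cortex and choose normal-appearing tissue at a depth similar to each zone's.

Then I'll make one row per person per zone, holding mean PS and mean vp. My first model will predict PS from zone, with a random intercept for each person. My second will be identical apart from adding vp. The pairing stays in both, or I could lose significance and wrongly blame the covariate. For each shell and the core, I'll compare the size of the difference from the reference across the two models. A substantial change tells me the finding hinges on adjustment.

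Could I call whatever is left permeability? No, because vp counts the plasma inside vessels, and broad vessels hold more of it for the same wall area. A leftover difference might still be surface, and an erased one might have been a real barrier change. I would need surface measured separately, and I don't have it.

I'll hand over the vp profile and both sets of contrasts, and write up the shells in terms of leakage per tissue volume.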